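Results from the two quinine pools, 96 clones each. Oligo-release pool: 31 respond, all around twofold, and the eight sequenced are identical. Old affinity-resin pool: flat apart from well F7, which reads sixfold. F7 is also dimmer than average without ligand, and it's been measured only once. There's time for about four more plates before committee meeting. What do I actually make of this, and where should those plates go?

You have one credible twofold switch and one unconfirmed lead worth testing first. Eight identical sequences suggest that most of the 31 are the same clone, so more random picking will mostly find it again. The flat resin pool doesn't count against F7. Resin doesn't select for switching, but it can keep rare, strong switches that oligo release loses because they fold up their docking sequence. A well-folded aptamer also often lowers basal expression, but a dim well measured once is where poor growth or background subtraction inflates a ratio.

I'd spend the plates this way:

- Plate 1 retests F7. Restreak it and run six colonies with and without quinine, alongside the twofold clone, an aptamer-free reporter and nonfluorescent cells. Sequence it meanwhile.
- Plate 2 tests both plasmids after fresh transformation, with an eight-point dose response in triplicate, to exclude a host mutation.
- Plate 3 tests a few stem and loop mutants of the winner, including closing stem length, ideally with quinidine for specificity.
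- Plate 4 repeats the key result on another day.

Check raw fluorescence and cell density before taking ratios. Quinine can slow growth and fluoresces under UV or violet excitation, so include quinine-only blanks.

If F7 fails, finish the twofold clone on one plate and, if you need a stronger switch, gamble the other two on new resin clones, though they may hold none. Also sequence the other 23 responders in case a second family is hiding there. For committee, you can already report a repeatedly recovered twofold switch, with F7 under validation.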